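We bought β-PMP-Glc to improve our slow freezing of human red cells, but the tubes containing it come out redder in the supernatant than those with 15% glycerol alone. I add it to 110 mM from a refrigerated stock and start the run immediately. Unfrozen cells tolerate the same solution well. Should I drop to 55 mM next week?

Change the incubation first. Freezing immediately, or waiting on ice, can cost you 10–20 points of integrity relative to glycerol, whereas 5–10 minutes at room temperature can gain you about as much. Going to 55 mM can itself turn protection into harm, and healthy unfrozen cells tell you little about survival through freezing.

Bring the cells and solutions to room temperature and give each tube 10 minutes at 110 mM, with staggered starts. This timing has not been widely confirmed, so also run a warm and a chilled series at 0, 5, 10 and 30 minutes, with glycerol-only partners throughout. Longer is not necessarily better.

Seed ice at −5°C, wait five minutes, and ramp at 1°C/min to −40°C before moving to −80°C. After a 37°C thaw, percent integrity is 100 × [1 − (1 − fractional hematocrit) × supernatant hemoglobin / total hemoglobin]. Take the timing that best beats its control, titrate upward and downward there, and check methemoglobin before adopting it.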